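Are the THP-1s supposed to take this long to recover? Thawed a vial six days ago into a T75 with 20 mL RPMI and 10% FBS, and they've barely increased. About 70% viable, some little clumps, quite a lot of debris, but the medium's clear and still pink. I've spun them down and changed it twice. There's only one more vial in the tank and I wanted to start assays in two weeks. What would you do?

THP-1s often take one to two weeks to recover, and yours are probably just too dilute. They like being crowded, and each medium change removes their conditioning factors.

Count them today, spin once at 150 × g for five minutes, and resuspend at 300,000 to 500,000 live cells per mL in an upright T25 or a six-well plate. Use half their current medium and half fresh, with 20% FBS overall. Then just top up every three days, splitting near 800,000 per mL. Small clumps are fine.

Keep the last vial frozen for now. If numbers haven't risen in five days, or viability drops below 50%, test for mycoplasma and thaw it into 5 mL, or borrow a growing culture. Two weeks is possible but tight, so allow three and freeze backups first.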